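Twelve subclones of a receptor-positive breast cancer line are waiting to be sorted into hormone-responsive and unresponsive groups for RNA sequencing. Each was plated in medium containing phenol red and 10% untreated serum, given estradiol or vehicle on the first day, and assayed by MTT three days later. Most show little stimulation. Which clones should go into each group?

Each reading combines responsiveness with the medium's history. Cells release factors that blunt estradiol stimulation, and these build with density and time. A responsive clone can thus read flat without background estrogen saturating anything. Since re-dosing, higher doses and top-ups leave those factors behind, the old medium must go.

Seed near 10,000 cells/mL. After overnight attachment, and daily thereafter, completely replace it with fresh estradiol or vehicle medium. Then classify clones by (treated − blank)/(vehicle − blank). Evidence is limited and clones vary, so include unchanged wells for comparison.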